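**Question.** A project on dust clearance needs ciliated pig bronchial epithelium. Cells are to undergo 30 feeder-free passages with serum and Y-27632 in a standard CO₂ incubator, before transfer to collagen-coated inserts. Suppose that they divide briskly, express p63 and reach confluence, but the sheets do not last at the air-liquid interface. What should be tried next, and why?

**Model answer.** The starting cells have been judged only on preliminary achievements. These can all be normal when the capacity for a final step is missing. In arrested malaria parasites, for example, distinct DNA spots suggest completed nuclear division, although several may still lie within one nucleus.

Growth, p63 and confluence similarly make the expansion seem successful. Trusting them would put the blame on differentiation, and waste weeks on adjusting that stage alone.

The relevant fact, which is unexplained and rests on limited evidence, is that long expansion in ambient oxygen leaves these cells looking well but almost always unable to persist at the interface. Neither lowering oxygen nor supplying Y-27632 afterwards restores them.

The project should restart from a fresh isolate, expanding at 2% O₂ with 10 µM Y-27632. Inserts should be seeded at 200,000 cells/cm² and differentiated at ambient oxygen with continued inhibitor. Success should be judged by attachment, resistance and cilia over at least three weeks, expecting less ciliation than at early passage.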